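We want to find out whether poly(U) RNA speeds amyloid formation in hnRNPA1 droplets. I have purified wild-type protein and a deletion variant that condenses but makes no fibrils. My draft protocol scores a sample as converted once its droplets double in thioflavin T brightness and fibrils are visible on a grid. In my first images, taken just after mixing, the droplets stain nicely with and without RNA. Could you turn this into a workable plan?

Remove the brightness requirement and time conversion from whole-well fluorescence. Droplets that stain when fresh may look no brighter once amyloid forms, so your rule could reject a sample full of fibrils. The evidence for this is narrow, and parallel imaging will show whether it holds for yours.

Read sealed wells containing 20 µM thioflavin T every 15 minutes from mixing (excitation 440 nm, emission 485 nm), with constant temperature, matched agitation and a gain that fibrils will not saturate. Subtract dye blanks with or without poly(U), and use the deletion variant to judge drift.

Normalise clear rises as f(t) = (F(t) − F0)/(Fplateau − F0), where F0 is the fresh-droplet reading. Compare the times at which f = 0.5, with and without RNA, across independent preparations. Let each rising curve reach its plateau, and give two-phase curves two half-times.

Call conversion when a sustained rise accompanies new, unbranched fibrils on negative-stain grids. Finally, verify that seeding shortens the half-time and that dye-free samples make fibrils too.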